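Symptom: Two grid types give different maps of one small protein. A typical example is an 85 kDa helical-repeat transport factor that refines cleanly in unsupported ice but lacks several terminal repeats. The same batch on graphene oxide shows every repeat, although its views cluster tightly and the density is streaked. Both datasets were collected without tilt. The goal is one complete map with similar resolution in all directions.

Likely cause: The air–water interface may damage most unsupported particles. Routine cleanup keeps their crisp classes and can discard an intact minority with useful orientations.

Remedy:

1. Learn what the terminal repeats look like from the graphene oxide averages.
2. Restore the entire unsupported stack, then exclude the heavily populated truncated classes.
3. Reclassify the rest in 2D with more classes, repeating until new complete views stop appearing. This step matters most, and 3D classification may sort less accurately.
4. Retain classes with secondary structure and terminal repeats, however sparse.
5. If their orientations complement the graphene oxide set, combine, remove duplicates and refine.
6. If useful views are scarce, collect more untilted images in the thinnest ice holding particles, preferably on holey gold. Micrographs required equal particles needed divided by intact particles per micrograph.

Verification: Support comes from a single protein, so measure your intact fraction. Inspect directional resolution and helix count, and tighten selection if the repeats fade.

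If unresolved: Record a pilot at 30–35°. Tilting loses signal and has mixed results, so continue only if the map improves.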